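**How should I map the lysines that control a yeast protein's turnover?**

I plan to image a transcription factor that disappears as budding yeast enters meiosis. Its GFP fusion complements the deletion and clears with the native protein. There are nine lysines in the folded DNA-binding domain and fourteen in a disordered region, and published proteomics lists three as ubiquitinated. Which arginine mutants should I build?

**Best answer**

Most people would worry about the tag, but your fusion works and clears normally.

Think instead about how many changes you put into one fold. Testing changes in bulk assumes that none can cancel another. Sometimes they can, possibly because together they unsettle the protein and it is lost another way.

If you replaced all nine DNA-binding lysines, eight might hide the effect of the ninth, and you would wrongly move on to the disordered region. This happens in a plant linker histone, but its frequency is unknown, so in yeast it is only a suspicion.

A block mutant that disappears on time cannot exclude its domain. Mutate your three ubiquitinated lysines singly and as one trio. Compare each mutant's brightness with wild type before meiosis, since a weak starting signal makes disappearance especially uninformative. Then score the fraction of stage-matched cells retaining signal. If none persists, try other small combinations, keeping the DNA-binding lysines among your candidates.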